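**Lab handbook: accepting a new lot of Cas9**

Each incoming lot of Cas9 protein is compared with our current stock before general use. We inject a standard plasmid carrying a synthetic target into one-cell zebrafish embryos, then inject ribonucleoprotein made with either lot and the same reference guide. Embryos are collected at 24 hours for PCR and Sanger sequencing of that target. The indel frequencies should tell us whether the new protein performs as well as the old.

1. Give both groups twice our genomic ribonucleoprotein dose, because plasmid targets tend to be edited less.
2. Homogenize the embryos ice-cold, spin, and draw off the supernatant. It holds cytoplasmic plasmid, probably unedited, which could make both lots look dead in whole lysates.
3. Resuspend the pellet and centrifuge through 1 M sucrose (5,000 × g, 8 minutes, 4°C), twice. This matters most, because it separates nuclei from leftover cytoplasm.
4. Extract and sequence the nuclear DNA. Validation is slight, so first confirm that our current stock yields clear, unsaturated editing.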